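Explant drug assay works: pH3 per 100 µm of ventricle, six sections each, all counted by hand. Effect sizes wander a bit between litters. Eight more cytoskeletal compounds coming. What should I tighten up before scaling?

Make the litter your unit of replication, with its own vehicle control, since that should absorb much of the wander.

1. Spread each litter's explants randomly across vehicle and compounds, and include a reference drug every time. Average sections within explants, then analyse log counts per length with litter as a block.
2. Use your existing variation to set the sample size. Four to six litters is a reasonable start, and extra litters help more than extra sections.
3. Standardise stage, region, section thickness, recovery time and exposure. Skip oblique sections and avoid adjacent ones.
4. Use single-use aliquots and matched DMSO, ideally 0.1% or less. Pilot three doses per compound.
5. Check your denominator. Microtubule loss can thin the wall and lengthen the apical surface, lowering pH3 per 100 µm by roughly 20%. This may not hold in every preparation, so for each compound, trace apical length between the same landmarks before and after treatment. Multiply treated density by the fold change in length relative to vehicle before interpreting it. Compare against pH3 per ventricular zone nucleus in a subset. Score apical and displaced mitoses separately, and note surface damage.
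6. Separate arrest from proliferation. Microtubule drugs can raise pH3 by trapping cells in mitosis, though brief exposures may not, so follow up hits with mitotic staging, a 30 minute pulse of 10 µM EdU and cleaved caspase-3.
7. Blind the filenames and automate detection in QuPath or Fiji, validating against your hand counts, including treated tissue.

Before starting, plot your existing vehicle values by litter. If they move with the effect sizes, look first at staging and handling. If they're steady, check dosing and timing.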